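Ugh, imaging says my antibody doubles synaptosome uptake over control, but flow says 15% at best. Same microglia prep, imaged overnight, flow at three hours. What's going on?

Most likely it's timing, with the gap opening after three hours. Check your three-hour images, if you have them. If they also show about 15%, the methods agree and you should run flow later.

If imaging already shows a doubling, consider these:

- Percent positive saturates in flow, so compare fluorescence intensity across all live single cells.
- Imaging may count surface-bound clumps or extra cells. Normalise to cell number and include a cytochalasin D control.
- Harvesting or tight gates may lose the fullest microglia. Check what stays in the wells and widen the scatter gate.

To settle it, image parallel wells at three hours and overnight, harvesting each immediately for flow. With pHrodo, a late gap can also reflect altered acidification or slower degradation. If your control is an isotype IgM, check that the doubling holds against vehicle too. Control IgM can lower overnight myelin uptake and inflate the ratio, though that may not apply to synaptosomes.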